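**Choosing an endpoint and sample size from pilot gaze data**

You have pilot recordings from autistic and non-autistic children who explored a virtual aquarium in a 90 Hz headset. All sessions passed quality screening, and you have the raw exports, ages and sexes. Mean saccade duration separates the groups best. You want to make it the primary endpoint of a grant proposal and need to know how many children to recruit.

**Check the effect before planning around it.** A saccade covers roughly five samples here, so brief tracking gaps can cut or erase it, especially if it is long. The less well tracked group can therefore appear to make shorter saccades, even when most sessions lose under 1%. A calculation from raw means could size your project to detect tracker error.

**Remedy.** Calculate each child's percentage of invalid samples during the task, compare groups by rank-sum test, and plot duration against it. With one row per child, fit `duration ~ group + age + sex`, then add `percent_invalid` as a continuous term. Include it even if autism-related movement causes the gaps, because the resulting mismeasurement is still error. Report both group estimates and the loss slope with confidence intervals.

For 80% power at two-sided 5% significance, recruit roughly `16 × (residual SD / adjusted difference)²` children per group, and more if group and loss are correlated.

**Limits.** Adjustment can also remove real effects. If the difference does not survive, or the groups' losses do not overlap, improve tracking before committing to this endpoint.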